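Electron microscopy can map where a vaccinated person's antibodies grip their target. Single-armed antibody fragments are mixed with the vaccine protein, purified and imaged. Yet some boosted sites can go unseen, possibly because weakly attached fragments drop off along the way. Any method that separates complexes before counting them risks counting only the durable ones.

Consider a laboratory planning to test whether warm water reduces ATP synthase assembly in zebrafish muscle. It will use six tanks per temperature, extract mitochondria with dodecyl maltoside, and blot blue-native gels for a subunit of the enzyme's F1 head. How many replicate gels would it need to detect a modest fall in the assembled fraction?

Here, too, the counting follows a journey that the partners must complete together. F1 corresponds to the antibody fragment, and its membrane base, Fo, to the target. The hazard this time is chemical: the gel's Coomassie dye is known to be capable of splitting them. If it does so in fish extracts, assembly will read low, perhaps unequally between temperatures, and replication will only make a biased estimate more precise.

The laboratory should therefore change gels before choosing a number. High-resolution clear-native PAGE replaces Coomassie with 0.05% deoxycholate and 0.02% dodecyl maltoside in the cathode buffer. A pilot running one extract from each temperature on both systems should expose any dye-dependent F1. Replication can then be planned from the variation among tanks and repeat runs, measured on clear-native gels alone.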